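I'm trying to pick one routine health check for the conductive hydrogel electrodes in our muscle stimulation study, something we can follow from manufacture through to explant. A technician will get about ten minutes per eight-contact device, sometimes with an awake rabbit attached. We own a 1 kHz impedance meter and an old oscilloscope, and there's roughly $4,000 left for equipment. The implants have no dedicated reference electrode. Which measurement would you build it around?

I'd use the voltage transient during a biphasic current pulse. It tests the coating under stimulation conditions, whereas 1 kHz impedance mostly reflects tissue and lead resistance.

1. Buy an isolated, charge-balanced current stimulator and, if needed, a USB oscilloscope with differential input.
2. Fix one pulse, perhaps 100 µA and 200 µs per phase, cathodic first, below twitch threshold.
3. Record each contact against the same large return, or the other seven joined, so you can follow trends without a reference.
4. Log the initial step and subsequent ramp separately. A growing step suggests encapsulation or lead damage, while a growing ramp suggests coating deterioration or fouling.

Compare saline readings at manufacture, after sterilisation and at explant, and take a separate baseline at implantation. Judge explants against the sterilised, fully rehydrated reading, since drying and ethylene oxide sterilisation can lower the charge injection limit of PEDOT/PVA-taurine coatings before they are ever implanted. Keep the meter for confirming opens and shorts.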